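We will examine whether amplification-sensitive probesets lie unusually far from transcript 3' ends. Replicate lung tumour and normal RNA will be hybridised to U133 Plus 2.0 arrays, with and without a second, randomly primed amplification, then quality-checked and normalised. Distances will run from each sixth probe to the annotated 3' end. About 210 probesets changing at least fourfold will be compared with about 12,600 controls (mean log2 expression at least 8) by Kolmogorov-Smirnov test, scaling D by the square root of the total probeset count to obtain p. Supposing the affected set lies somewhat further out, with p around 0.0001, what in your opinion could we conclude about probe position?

Comparing only 210 probesets with 12,600 might seem likely to create a shift by itself. It would not, provided the test allows for the sampling noise in the smaller group. A properly calculated two-sample Kolmogorov-Smirnov test does this, but the proposed calculation does not.

D should be scaled by the square root of the effective sample size, n1 × n2 / (n1 + n2). That size is about 207, giving a multiplier of 14.4. Using the total of 12,810 gives a multiplier of 113, inflating the statistic nearly eightfold.

Working backwards, a two-sided p of 0.0001 corresponds to a scaled statistic of about 2.2, so D would be roughly 0.02. The cumulative distributions would therefore differ by only two percentage points at most. Correctly scaled, the statistic is about 0.28 and p is close to 1. Randomly drawing 210 of the controls would almost always produce a larger gap, and significance at 0.05 requires D of about 0.095.

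The test should be rerun with the correct scaling, and the difference in median distance reported with a confidence interval. A positional effect remains plausible, because a second, randomly primed round shortens the products and favours sequence near the 3' end, but this comparison would not support it.

The result would give no evidence that amplification-sensitive probesets lie unusually far from the 3' end.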